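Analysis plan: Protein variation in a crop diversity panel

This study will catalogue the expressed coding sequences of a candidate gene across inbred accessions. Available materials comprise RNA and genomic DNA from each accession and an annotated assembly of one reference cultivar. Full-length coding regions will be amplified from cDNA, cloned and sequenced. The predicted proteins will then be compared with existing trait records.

Only the reference has a known exon arrangement. Other accessions may express duplicated first exons whose differing 5′ UTRs let primer choice dictate the leading clone.

From the start, we will therefore amplify every accession with two non-overlapping 5′ UTR primers, near to and farther from the start codon, in separate reactions sharing a 3′ UTR primer. Counts will remain separate. A single call will require support from both reactions and no recurring alternative except splice variants. Otherwise, we will sequence the locus and upstream DNA, trace transcripts to copies or alleles, and retain every confirmed form.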